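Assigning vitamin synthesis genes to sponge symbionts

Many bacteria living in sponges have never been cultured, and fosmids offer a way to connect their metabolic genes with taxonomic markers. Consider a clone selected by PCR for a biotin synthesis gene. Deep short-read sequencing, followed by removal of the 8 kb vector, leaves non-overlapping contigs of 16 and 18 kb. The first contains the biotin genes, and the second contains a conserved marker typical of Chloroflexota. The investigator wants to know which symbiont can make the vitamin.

The telling detail is that pathway and marker lie on separate contigs despite ample coverage. A repeat could cause the break, but so could a second copy of the vector. Ligation can create a circle in which two unrelated fragments alternate with two complete backbones. The assembler merges the backbones, and vector removal discards the evidence. Here the alternatives measure 42 and 50 kb. Lambda accepts approximately 38 to 52 kb, so the plausible insert total excludes neither.

The investigator first restreaks the clone to rule out a mixture. Reads from the purified clone, with vector still present, then allow two preliminary checks. Vector should adjoin two contig ends if there is one insert and all four if there are two. Median vector depth divided by median insert depth should be near one or two, respectively. That ratio is sensitive to coverage bias and meaningless for clones pooled without barcodes. Both checks rest on geometry rather than validation, and the frequency of double constructs is uncertain.

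The decisive step is a long-read assembly of the whole circle, vector included. Every backbone must be spanned by reads that enter unique DNA at both ends. A digest supplies confirmation. An enzyme with a single site in the backbone and none elsewhere releases one fragment from a conventional clone and two from a double construct, and the sizes should add up to the assembled length.

If reads or a sequenced PCR product unite the contigs without vector, the marker can be used to place the pathway. If vector intervenes, each insert needs its own annotation and taxonomy, and genes at its edges may be incomplete. Any phenotype of the clone must then be traced by subcloning or expressing candidates. Until the structure is known, gene order within the contigs can be reported, but the account should state that they may be one interrupted insert or separate fragments, with linkage unknown.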